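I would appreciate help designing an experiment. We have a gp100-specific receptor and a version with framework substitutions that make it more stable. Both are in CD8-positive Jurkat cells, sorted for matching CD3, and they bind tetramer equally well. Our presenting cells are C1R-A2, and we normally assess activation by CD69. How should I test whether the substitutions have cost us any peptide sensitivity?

Most people would leave the coculture overnight, which risks falsely clearing your variant. Once the parent's CD69 stops increasing, an impaired receptor can make up the lost ground, even if it needs something like ten times more peptide early on. Build the experiment around a 4-hour harvest.

That figure has only modest evidence behind it, so begin with a pilot at 2, 4, 6 and 20 hours. You want the stronger response to be detectable but still growing.

Next, pulse C1R-A2 with serial peptide dilutions and combine 50,000 with 100,000 Jurkats per well, in triplicate. Add vehicle wells, receptor-negative cells and plate-bound anti-CD3 stimulation, all ending with the main harvest. Unequal anti-CD3 responses would suggest that the lines themselves differ.

Stain for viability, CD3, CD20 and CD69, discard dead and CD20-positive events, and plot both CD69 brightness and frequency against dose. The fold loss is the variant's required dose divided by the parent's for an identical response. If the curves overlap, try a shorter stimulation or CD3ζ phosphorylation before declaring the substitutions harmless.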